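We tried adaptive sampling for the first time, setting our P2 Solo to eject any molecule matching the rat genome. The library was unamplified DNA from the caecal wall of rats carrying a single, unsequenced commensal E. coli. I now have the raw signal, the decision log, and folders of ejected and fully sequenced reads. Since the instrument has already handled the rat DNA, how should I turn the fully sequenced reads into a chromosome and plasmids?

The instrument let through whatever it failed to recognise as rat. That is host subtraction done live, and it has the same weakness: unrecognised repeats and noisy reads remain. Assembled wholesale, they can produce bogus plasmids and a messy graph.

Fortunately, adaptive sampling preserves methylation. E. coli writes 6-methyladenine at Dam sites and rats do not, so you can test each molecule without knowing the bacterial genome.

Call 6mA from the signal into a BAM with MM and ML tags. Realign to the best rat assembly, with mitochondria, and use long rat reads as negatives, because ejected fragments contain few sites. For every other read, count Dam sites with probability above 0.8 as M and below 0.2 as U. Select reads where M + U is at least 3 and M/(M + U) is at least 0.5. These are trial settings, so confirm that hardly any negatives qualify.

Work out depth from the selection and assemble it alone. Screen the resulting plasmids against rat repeats, and pursue missing small ones in the unselected reads and by PCR.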